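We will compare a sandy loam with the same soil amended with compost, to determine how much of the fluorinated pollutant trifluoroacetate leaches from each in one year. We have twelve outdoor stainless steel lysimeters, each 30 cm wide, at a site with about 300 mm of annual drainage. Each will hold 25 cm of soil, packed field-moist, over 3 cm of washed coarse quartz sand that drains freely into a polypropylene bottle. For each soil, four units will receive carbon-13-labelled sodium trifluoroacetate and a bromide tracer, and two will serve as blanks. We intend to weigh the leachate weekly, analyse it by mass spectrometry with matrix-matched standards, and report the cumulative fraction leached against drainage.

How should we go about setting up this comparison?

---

Trifluoroacetate is present in rain and can come from compost or fluoropolymer equipment, any of which could add to the leachate. Here the carbon-13 label distinguishes the dose, the blanks reveal interference, and matrix-matched standards address the stronger ion suppression expected from compost. At soil pH it is a persistent, nonvolatile anion with little affinity for steel, quartz or polypropylene, so losses to the apparatus should not pass for soil retention.

The base needs more thought. Soil over freely draining coarse sand must become nearly saturated at the bottom before water leaves, so these short columns will stay wetter than a field profile. If water content rises from 0.25 to 0.40, storage in 25 cm rises from about 63 to 100 mm. That delays breakthrough, but 300 mm of drainage still replaces the water three times. Wetness is also unlikely to cause appreciable breakdown of such a resistant compound, so I expect little effect on the annual total.

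Could that much flushing conceal a compost effect? With a bulk density of 1.4 kg per litre and an illustrative sorption coefficient of 0.1 litres per kilogram, sorption adds only 35 mm to the drainage needed for mean arrival. Both soils may well release nearly everything within the year, but that would be a valid answer. Weekly samples average about 6 mm, or 0.4 litres, so the cumulative curves should still resolve a delay of that size.

Compost could also change water storage or flow paths, producing a delay that resembles sorption. Plotting against measured drainage accounts for differing water yields, and bromide shows how water travels through each unit, including any bypass along the walls. Four dosed units per soil should be enough to reveal a substantial difference between uniformly packed columns.

I am fairly confident that none of these risks undermines the comparison, and I would set up the twelve lysimeters and run the year as you describe.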